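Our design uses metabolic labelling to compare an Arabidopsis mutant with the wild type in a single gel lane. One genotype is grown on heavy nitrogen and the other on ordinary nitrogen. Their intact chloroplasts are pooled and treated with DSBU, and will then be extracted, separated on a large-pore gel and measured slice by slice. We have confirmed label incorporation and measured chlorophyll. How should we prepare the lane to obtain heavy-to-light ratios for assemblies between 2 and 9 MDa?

Start from what produces a ratio. An assembly contributes peptides to a high-mass slice only if it enters the supernatant and stays together. Its signal is therefore roughly proportional to abundance × fraction extracted × fraction remaining assembled. Labelling corrects for shared handling, but cannot supply a ratio for material left in the pellet.

Ordinarily the last factor is the vulnerable one, which is why people choose digitonin. Treating intact chloroplasts with DSBU secures that factor covalently while sharply lowering extraction, possibly by tying the crowded thylakoids together, although that explanation is unproven. Even 5% digitonin then releases little, dodecyl maltoside yields mainly species below 2 MDa, and Triton X-100 helps only partly. It follows that you should raise extraction with SDS and leave cohesion to the links.

1. Bring the pool to 0.3 µg chlorophyll per µL and react it with 1 mM DSBU, at 10% DMSO, for two hours at room temperature.
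2. Reach 1% SDS by adding one volume of 2% (w/v) SDS in 50 mM imidazole (pH 7.0), 50 mM NaCl, 2 mM aminocaproic acid and 1 mM EDTA.
3. Allow 20 minutes at room temperature, then centrifuge at 20,000 × g for two minutes.
4. Apply the equivalent of 20 µg chlorophyll to the large-pore gradient gel. Since SDS provides the charge, omit Coomassie and use 0.1% SDS in the cathode buffer.
5. Ramp from 0 to 100 V in 45 minutes and onward to 460 V over 18 hours.

The same reasoning supplies the checks, which matter because the evidence is narrow. If links provide cohesion, high-mass signal should drop in an SDS lane lacking DSBU. To balance cohesion against extraction, titrate 0.5–5 mM DSBU at constant SDS, scoring summed iBAQ and cross-link counts per slice. Finally, SDS may alter migration relative to native standards, so assign each ratio only an apparent mass.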